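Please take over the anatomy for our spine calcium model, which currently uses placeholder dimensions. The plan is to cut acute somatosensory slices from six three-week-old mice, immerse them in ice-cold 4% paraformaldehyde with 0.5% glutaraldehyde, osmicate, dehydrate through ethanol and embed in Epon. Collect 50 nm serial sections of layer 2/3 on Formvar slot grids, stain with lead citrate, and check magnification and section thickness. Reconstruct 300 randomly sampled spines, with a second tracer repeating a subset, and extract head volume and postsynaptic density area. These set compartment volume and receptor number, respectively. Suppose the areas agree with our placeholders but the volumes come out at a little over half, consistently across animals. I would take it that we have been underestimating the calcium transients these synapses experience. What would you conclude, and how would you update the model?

The calcium argument starts soundly: if we put the same influx into 55% of the volume, the concentration rise is roughly 1.8 times larger, before allowing for changes in buffering and clearance. But the model needs the volume of a living spine, and we would be measuring one that has been fixed, dehydrated and embedded.

Could the measurement itself be wrong? Magnification and section thickness are checked, and a second tracer tests the boundaries, so a nearly twofold error there seems unlikely. Slicing and chilling can remodel spines, although a shift toward smaller synapses should generally reduce their areas too. Uniform shrinkage also fits poorly, since it would leave areas at roughly two thirds of their original values.

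That makes it tempting to treat the matching areas as proof of good preservation. However, this only works if both structures shrink alike. The postsynaptic density is a compact protein scaffold that crosslinks readily, whereas the head is mostly water inside a membrane. Osmotic stress during fixation and water removal in ethanol could contract the head while largely sparing the density, although laboratories report mixed results on this. Every animal receives the same processing, so consistency cannot exclude this. We would then preserve receptor number while artificially shrinking its compartment, producing exactly the larger transient you propose. Equally, the placeholders could simply be wrong, and these sections cannot distinguish the two explanations.

I would not yet conclude that we have underestimated the transients. I am fairly confident that unequal shrinkage is a real risk, though unsure whether it could explain the whole gap. My one addition would be to measure head volumes in living, matched layer 2/3 slices, using two-photon imaging of a cytosolic fill, with integrated head fluorescence calibrated against a compartment large enough to contain the focal volume. Meanwhile, we adopt the measured areas and carry both volumes as alternatives. We lower the model's default volume only as far as the live distribution supports.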